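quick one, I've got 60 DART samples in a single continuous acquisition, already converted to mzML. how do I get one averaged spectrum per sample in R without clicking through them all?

Detect the sample peaks in the total ion trace, then average the scans within each.

1. Load with the Spectra package: `s <- filterMsLevel(Spectra("run.mzML"), 1L); y <- tic(s)`.
2. Find stretches above baseline: `r <- rle(y > 3 * quantile(y, 0.2)); ok <- r$values & r$lengths >= 3`.
3. Label the scans: `g <- rep(cumsum(ok) * ok, r$lengths)`.
4. Check that `max(g)` is 60 and inspect `plot(rtime(s), y, col = g + 1)`, adjusting the threshold as needed. One split or missed peak shifts every later label.
5. Average: `avg <- combineSpectra(setBackend(s[g > 0], MsBackendMemory()), f = g[g > 0], ppm = 10, intensityFun = mean, peaks = "union")`.

This assumes centroided data, so use `pickPeaks()` first if necessary. If the total signal barely rises, use an ion common to all samples instead.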